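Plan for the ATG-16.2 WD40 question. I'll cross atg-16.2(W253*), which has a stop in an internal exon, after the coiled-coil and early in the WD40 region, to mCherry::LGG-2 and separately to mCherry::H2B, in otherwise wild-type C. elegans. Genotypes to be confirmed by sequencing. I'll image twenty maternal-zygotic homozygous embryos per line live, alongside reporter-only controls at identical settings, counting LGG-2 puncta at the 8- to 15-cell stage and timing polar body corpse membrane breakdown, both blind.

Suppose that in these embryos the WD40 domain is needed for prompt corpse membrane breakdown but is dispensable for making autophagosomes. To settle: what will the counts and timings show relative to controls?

I'm tempted to read W253* as a protein that keeps its ATG-5-binding region and coiled-coil but loses the WD40 domain. That logic works for truncations expressed from cDNA, and it relies on the shortened protein being made in useful amounts. Here I have a premature stop in an internal exon of the endogenous gene, in worms with intact nonsense-mediated decay. That transcript is a good target for degradation, probably falling severalfold as a rough expectation, and maternal-zygotic embryos have no wild-type supply. I'd therefore expect a strong loss of the whole protein, including the part that supports autophagosome formation. Sequencing the genotype wouldn't reveal this.

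Could ATG-16.1 cover the loss? The paralogues overlap, so I wouldn't expect every punctum to vanish, but ATG-16.2 contributes more to embryonic autophagy, making full rescue unlikely. ATG-16.1 also has a WD40 domain and could soften or hide the breakdown defect, although not fully if the supposed requirement is for ATG-16.2's own domain.

So I expect fewer LGG-2 puncta than in controls and, on that supposition, delayed corpse membrane breakdown, seen as later H2B dispersal. The counts would fall even though the WD40 domain is dispensable for autophagosomes, so I couldn't assign either phenotype to that domain. To separate the functions, I'd delete the WD40 coding region at the endogenous locus, keeping the normal stop and 3′ UTR, and confirm that the shortened protein accumulates. That allele should give normal counts with delayed breakdown.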